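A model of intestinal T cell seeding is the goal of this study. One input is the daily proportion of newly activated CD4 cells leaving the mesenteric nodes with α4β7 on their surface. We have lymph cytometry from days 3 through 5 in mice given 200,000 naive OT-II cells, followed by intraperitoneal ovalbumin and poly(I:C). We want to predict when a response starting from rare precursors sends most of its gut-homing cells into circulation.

Fitting these data directly risks placing gut seeding too early. Large OT-II transfers raise the α4β7+ fraction in mesenteric nodes on day 3, although crowding might seem likely to suppress it. The excess disappears by day 5, so one scaling factor cannot correct the curve. Nor does a decline in lymph measure the bias, because phenotype can also change with time at any dose.

Before fitting, we will collect day 3 and day 5 nodes from identically immunized recipients of 5,000, 50,000 and 200,000 cells. Early circulating cells are too scarce at the lowest dose for this comparison. For each day, bias will be estimated as percent α4β7+ at 200,000 minus percent α4β7+ at 5,000, with a confidence interval.

We will rerun the model across those intervals as a sensitivity analysis, since node differences need not equal lymph differences. CXCR5 frequency and relative egress are not expected to need adjustment. We will check the latter as donor cells per gram of blood divided by nodal donor cells. An early seeding peak will be claimed only if it survives these reruns.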